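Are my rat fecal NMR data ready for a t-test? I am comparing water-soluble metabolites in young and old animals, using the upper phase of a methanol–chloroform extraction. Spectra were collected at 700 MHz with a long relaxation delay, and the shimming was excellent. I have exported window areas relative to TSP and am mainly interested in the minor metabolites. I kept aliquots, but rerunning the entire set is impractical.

Look between the peaks first. Plot everything at identical scale and zoom in on 1–5 ppm. This preparation can leave a broad hump that neither shimming nor long delays remove. It inflates small peaks most and could masquerade as an age effect.

If the traces sit at different heights, use local-minimum subtraction calibrated on filtered samples.

1. Wash 3 kDa filters ten times, then centrifuge a few aliquots per age group through them at 4 °C and 14,000 × g for 30 minutes. Record their spectra.
2. For each original phased spectrum, compute z(i) = y(i) − min[y(i−n), …, y(i+n)], with n equal to 175 Hz divided by the point spacing in Hz.
3. Zero z by subtracting the average of its empty first sixteenth.
4. Repeat with other widths, keeping for all rats whichever best matches the filtered baselines.
5. Mask the broadened water region and export again.

Now run your test. A credible difference withstands modest width changes and also shows in the filtrates. Validation is thin, so confirm headline concentrations through standard addition.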